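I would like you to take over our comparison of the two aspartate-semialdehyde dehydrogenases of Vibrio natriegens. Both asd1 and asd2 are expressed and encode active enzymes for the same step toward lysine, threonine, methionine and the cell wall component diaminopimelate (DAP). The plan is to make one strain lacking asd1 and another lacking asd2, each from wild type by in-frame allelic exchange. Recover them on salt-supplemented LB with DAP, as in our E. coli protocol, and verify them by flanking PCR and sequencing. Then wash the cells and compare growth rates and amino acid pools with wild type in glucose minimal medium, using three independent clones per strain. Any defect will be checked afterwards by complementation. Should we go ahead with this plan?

My first question is whether either deletion would struggle enough during construction to select a suppressor. Cells need roughly a millimole of aspartate semialdehyde per gram of dry mass, mostly for lysine, threonine, isoleucine and methionine. LB supplies those, and added DAP should cover the few percent destined for the wall. Even if V. natriegens imports DAP poorly, the remaining enzyme would carry only a small fraction of the usual flux, so strong selection seems unlikely.

Could the E. coli recipe miss another demand? From general knowledge of vibrios, I know that this intermediate also feeds ectoine and norspermidine synthesis, which DAP cannot rescue. That could matter in a double deletion. Here, though, each strain keeps an expressed, active enzyme, routine salt supplementation is a mild osmotic load, and yeast extract provides betaine. I can let that concern go.

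Next I wonder whether carryover could hide a defect in minimal medium. Starting from about 0.3 millimolar DAP, a wash leaving one percent of the liquid and a hundredfold dilution give 30 nanomolar. Making just 0.1 gram of cells per litre takes a hundred times that. Internal pools of a few millimolar would last minutes at most, so the cells must depend on their own synthesis well before I measure exponential growth.

Might the remaining enzyme simply cover everything? At a growth rate near 1.5 per hour, demand is about 50 nanomoles per minute per milligram of protein. An enzyme with a plausible activity of 50 units per milligram would meet that at around 0.1 percent of cell protein. Both mutants could therefore grow normally, especially as falling end products should relieve feedback on aspartate kinase. But that would be a real finding of redundancy in this medium, and the amino acid pools may reveal a difference that growth does not.

Polarity and stray mutations are already addressed by in-frame deletions, independent clones and complementation. I am fairly confident that the comparison will be interpretable, and I would go ahead with the plan as written.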